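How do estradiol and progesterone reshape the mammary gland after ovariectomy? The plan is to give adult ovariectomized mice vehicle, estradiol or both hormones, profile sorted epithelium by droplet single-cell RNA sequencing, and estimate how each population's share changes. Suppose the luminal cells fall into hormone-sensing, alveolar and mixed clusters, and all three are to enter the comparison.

Shares are calculated from barcodes, and a barcode can hold two cells. Such a doublet yields extra RNA, blended markers and nothing unique. Some mixed mouse mammary clusters look just like this, despite sorting, and exceed loading predictions, which count only chance encounters. Each consequence suggests a test, so screen every sample before comparing treatments. A workable rule requires high counts, no markers of the cluster's own, concentrated DoubletFinder calls and a close match to the average of its parents' mean normalized profiles. If all four hold, exclude it as putative doublets, then calculate the hormone effects.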